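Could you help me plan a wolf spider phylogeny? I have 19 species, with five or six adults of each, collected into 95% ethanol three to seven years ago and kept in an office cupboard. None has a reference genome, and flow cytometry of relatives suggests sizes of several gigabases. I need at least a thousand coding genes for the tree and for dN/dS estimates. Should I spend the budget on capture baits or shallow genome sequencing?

Try extracting RNA from the spiders in your cupboard before buying either. Years in 95% ethanol can leave enough for transcriptomes, probably because dehydration slows decay. You can provisionally expect a few thousand shared single-copy genes and BUSCO recovery near 90%, possibly counting fragments. Capture limits you to baited loci, while shallow genomes give mostly noncoding reads and broken genes.

Pilot a few animals, including a seven-year-old specimen, and reserve others as vouchers. Blot each dry, grind it whole over liquid nitrogen, and extract with 900 µl of TRIzol plus 8 µl of glycogen, scaling up for big adults. Choose extracts by their whole Bioanalyzer Pico trace, since a natural 28S break can distort integrity scores.

Amplify cDNA with a low-input protocol, make Nextera XT libraries, select 500–700 bp fragments, and sequence 250 bp paired ends. Assemble with Trinity, remove prey and microbial transcripts, and check complete and fragmented BUSCOs separately before assigning orthologs.

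The extraction failure rate is unknown, so keep spares. Use DNA or fresh animals for species that repeatedly fail.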